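# Scoring meiotic entry in C. elegans gonads when HIM-3 is missing

In dissected *gld-1(q485) gls-1(ef8)* gonads, germ cells enter meiosis without detectable staining for the axis protein HIM-3. Nucleoplasmic REC-8 drops, crescent-shaped nuclei appear, and phosphorylated SUN-1 (pSUN-1) is abundant. Requiring HIM-3 would therefore lead you to call a block in a strain in which essentially every germ line enters meiosis. Why the signal is lost is unknown.

Score this strain by pSUN-1, REC-8 and nuclear shape. Grow worms at 20°C and dissect 24 hours after mid-L4. Stain with DAPI, phospho-specific anti-pSUN-1 at 1:1000 and monoclonal anti-REC-8 at 1:20, then secondary antibodies at 1:500. Use anti-HIM-3 and the penetration control, anti-GLH-2, at 1:200. Dilutions may need adjusting for your antibodies.

Scan from the distal tip for a boundary where nucleoplasmic REC-8 falls and crescents appear. REC-8 need not vanish. Count entry when a zone of pSUN-1-positive nuclei accompanies this change, and disregard isolated positive nuclei. This establishes entry only, not normal axes or completed meiosis.

Call a block only when nucleoplasmic REC-8 persists throughout and meiotic morphology and marker staining are absent. Missing HIM-3 may be uninformative in other strains carrying both mutations, such as *gld-2 gld-1 gls-1*, so include pSUN-1 there. For a negative control, use *gld-3 nos-3*, which shows no entry by DAPI, and confirm that it lacks marker staining. Avoid *gld-2 gld-1*, because about two thirds of its germ lines enter meiosis.

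HIM-3 loss is known from one strain with one antibody. Whether it extends to other alleles, other HIM-3 antibodies or other axis proteins is not established. It is not a general result of removing two RNA regulators: the usual HIM-3 stain works in *gld-1 gld-4* and *gls-1; nos-3*, as it does in wild type.

For an unfamiliar genotype, stain it beside wild type with REC-8, HIM-3 and DAPI:

- If all three agree, keep that panel.
- If wild type also lacks HIM-3, fix the staining.
- If only the mutant lacks HIM-3 despite reduced REC-8 and crescents, confirm penetration and stain pSUN-1. A positive zone means entry; otherwise, withhold judgment and try another marker.

If you cannot run this check, score by REC-8 and nuclear shape, state which markers you used, and never call a block from missing HIM-3 alone.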